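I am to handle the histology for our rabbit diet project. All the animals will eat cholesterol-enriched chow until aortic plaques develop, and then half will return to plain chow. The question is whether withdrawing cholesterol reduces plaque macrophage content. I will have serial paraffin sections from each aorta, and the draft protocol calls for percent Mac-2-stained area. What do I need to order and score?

The essential purchase is RAM11, which does the job in rabbits that CD68 staining does in mice. Many RAM11-positive plaque cells lack Mac-2, and cholesterol withdrawal shrinks that negative population. So the diet changes how much of the population my planned stain can see. The plain-chow animals could lose plenty of RAM11-positive cells while their Mac-2 area barely moved, and I would wrongly write that the diet did nothing.

I need both antibodies on the same section, plus a nuclear stain and matched IgG controls. I'll count across each entire plaque cross section. Every rabbit gets a value for RAM11 content and another for the share of RAM11-positive cells also carrying Mac-2, and I'll compare the diets on each.

I'll check overlap with smooth muscle actin as well, since smooth muscle cells can take on macrophage markers. A clean result won't prove origin, because those cells can stop making actin.

I'm ordering RAM11 and rewriting the endpoint as two measurements, each named for its marker, with neither called total macrophages.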